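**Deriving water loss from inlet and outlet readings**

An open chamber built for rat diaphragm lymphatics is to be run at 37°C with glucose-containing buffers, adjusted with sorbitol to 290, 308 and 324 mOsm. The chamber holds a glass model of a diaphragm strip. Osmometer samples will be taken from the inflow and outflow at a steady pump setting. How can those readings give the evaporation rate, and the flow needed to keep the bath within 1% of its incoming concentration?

The identity of the added solute matters when the readout comes from living lymphatics. Sorbitol slows rat diaphragm vessels at constant osmolarity, and high glucose slows mouse popliteal ones. Here the strip is glass and the readout is dissolved particle concentration. Sorbitol and glucose act simply as nonvolatile solutes, so the ordinary mass balance applies to the planned buffers.

Let Q be the mass of water entering per minute and E the mass evaporating per minute. With the bath level steady, liquid water leaves at Q − E. Let Cin and Cout be the osmometer readings, in milliosmoles per kilogram of water.

Solute enters at Q × Cin. None escapes with the vapor, so at steady state it must all leave through the outlet:

Q × Cin = (Q − E) × Cout.

Rearranging gives the evaporation rate:

E = Q × (1 − Cin/Cout).

The requirement is that Cout/Cin be no greater than 1.01. Since that ratio equals Q/(Q − E), the condition becomes:

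Q ≥ 101 × E.

To apply it:

1. Measure the pump's delivery by timed collection. For these dilute buffers, 1 mL contains approximately 1 g of water.
2. Run the first buffer through the heated chamber until the level and outlet reading are steady.
3. Collect paired inlet and outlet samples and read them on the osmometer.
4. Calculate E from each pair.
5. Repeat with the other two buffers and average the estimates, since such small concentration differences have a negligible effect on evaporation.

Suppose that a flow of 0.50 mL per minute gave readings of 308 in and 316 out. Evaporation would be about 0.013 g per minute, and the minimum flow about 1.3 mL per minute. With those readings, run the sorbitol buffers as prepared and set the pump to 1.5 mL per minute.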